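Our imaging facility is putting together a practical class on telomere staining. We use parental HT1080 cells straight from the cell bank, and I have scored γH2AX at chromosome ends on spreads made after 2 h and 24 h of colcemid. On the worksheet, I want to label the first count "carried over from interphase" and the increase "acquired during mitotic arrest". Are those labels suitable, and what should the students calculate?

Both labels are suitable. It normally takes around four hours of arrest for chromosome ends to lose protection, so cells held for no more than two hours show essentially the foci they arrived with.

The first label would be doubtful in a line expressing mutant TRF2, where even one changed residue can apparently make deprotection start sooner. There, the origin of extra early foci stays open until untreated interphase nuclei have been counted. Your class uses parental cells with their own unaltered shelterin, so the standard timing is a sound assumption and the two slide sets will do.

Have the students score coded slides with one shared rule for calling a telomere positive. About 15 metaphases from the short treatment and 30 from the long one per replicate is workable. They should enter the 2 h mean under your first label, and the 24 h mean minus the 2 h mean under your second. Finally, have them average each quantity over three independent cultures and show the variation between cultures.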